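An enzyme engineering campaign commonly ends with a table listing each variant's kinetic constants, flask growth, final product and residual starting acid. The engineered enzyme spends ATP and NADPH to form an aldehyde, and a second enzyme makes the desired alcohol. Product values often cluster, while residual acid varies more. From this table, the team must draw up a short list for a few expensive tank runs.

Ask what the acid column measures. By mass balance, residual acid = acid supplied − acid reduced + acid regenerated from aldehyde, neglecting other routes.

A weak enzyme raises the residue by reducing little. An excessive one can raise it too, because accumulated aldehyde is reoxidized or disables the cells. Since opposite causes give the same reading, residual acid cannot tell you which way to move. Nor can flask titer settle it, because overload may emerge only at tank flux.

It follows that flasks should serve only to exclude strains with impaired growth or clearly deficient product. Activity needs its own measure, which kinetics supplies. Evaluate v = kcat × S/(Km + S) for several reasonable substrate concentrations, divide by the wild-type value, and compare kcat/Km for the low-substrate limit.

Distinguishing the two causes then requires contrasting activities. Beside wild type, deliberately run the weakest enzyme that preserved flask titer, then the leading flask producer and one splitting the largest gap left.

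Slower is not reliably better, and direct evidence is scant. Look for improved growth together with improved conversion, and verify it by lowering expression.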